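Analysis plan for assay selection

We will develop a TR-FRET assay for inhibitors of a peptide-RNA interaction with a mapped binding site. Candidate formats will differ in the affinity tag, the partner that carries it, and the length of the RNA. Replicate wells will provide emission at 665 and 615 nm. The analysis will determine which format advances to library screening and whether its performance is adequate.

A high emission ratio reports proximity of the labels, which need not depend on the binding site. For Tat peptide and TAR, biotin-streptavidin formats and full-length RNA remain bright after the bulge is removed. That evidence covers a single pair and buffer, so we will assess each of our formats directly, including one with FLAG-peptide, europium anti-FLAG and a short Cy5-RNA, the design that works for Tat-TAR.

Using 665/615 nm ratios relative to no-peptide background, a format will qualify only if it meets three conditions. Identically labeled binding-site mutants of either partner must lower the signal well toward background, with some residue allowed. Excess unlabeled wild-type partner must suppress the signal. Unlabeled mutants must fail to suppress it.

Qualifying formats will undergo peptide-RNA cross-titration and a separate titration of detection reagent. We will then calculate Z′ = 1 − 3(SD of untreated wells + SD of competitor-treated wells)/|difference between their means|. No-peptide wells will not enter this calculation, because they cannot demonstrate displacement.

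Only a qualifying format will advance. If none qualifies, we will replace the detection system or RNA construct and repeat the assessment.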